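How could a protein grip chromosomes more weakly, yet give an unchanged binding signal? There might be more of it. Removing certain gene-activating helpers can unexpectedly boost output from an introduced gene, possibly disguising its product's weaker grip. The remedy is to adjust production until amounts match.

The wider difficulty is that an intervention can reach the machinery that generates the evidence.

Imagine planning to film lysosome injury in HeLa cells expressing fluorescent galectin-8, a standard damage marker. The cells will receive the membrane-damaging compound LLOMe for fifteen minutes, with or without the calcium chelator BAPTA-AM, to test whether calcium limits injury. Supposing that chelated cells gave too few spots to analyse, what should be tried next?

Spots form only when cells recruit the marker, so recruitment is exposed to the drug just as production was. This time the signal could shrink, suggesting protection and sinking a sound hypothesis. Adjusting the marker's abundance would not mend a failure to recruit it.

In infected macrophages, BAPTA-AM erases galectin-8 labelling despite continuing damage, apparently by intercepting local calcium leaks. Whether that extends to chemical injury or overexpressed markers needs checking.

Next, then, stain the same cells for their own galectin-3, whose recruitment tolerates chelation in macrophages, though it favours big lesions. Compare its counts above uninjured controls, scoring galectin-8 separately. Steady or rising galectin-3 would implicate failed galectin-8 recruitment. If both fall, verify protection by measuring leakage of preloaded fluorescent dextran.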